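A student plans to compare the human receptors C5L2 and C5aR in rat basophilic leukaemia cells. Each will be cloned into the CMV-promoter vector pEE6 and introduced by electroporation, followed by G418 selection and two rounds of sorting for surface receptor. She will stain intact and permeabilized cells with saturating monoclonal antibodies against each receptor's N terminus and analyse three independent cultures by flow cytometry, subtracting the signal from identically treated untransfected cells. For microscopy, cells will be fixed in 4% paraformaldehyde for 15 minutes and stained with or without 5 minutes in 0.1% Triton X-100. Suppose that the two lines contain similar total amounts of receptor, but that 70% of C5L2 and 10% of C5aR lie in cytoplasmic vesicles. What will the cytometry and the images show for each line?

Comparing intact with permeabilized staining works best in cells that bind little antibody nonspecifically, with an epitope that survives fixation and becomes accessible in detergent. Rat basophilic leukaemia cells merit a check on the first condition, because they carry Fc receptors and abundant granules that can raise background. Identically treated untransfected cells share both features, however. Any residual difference would have to rival the signal from a sorted, CMV-driven receptor to obscure the result, which is unlikely.

Accessibility matters because the N terminus of a vesicular receptor faces the lumen, so antibody must cross two membranes. Triton opens both, as do the usual detergent protocols for cytometry. Conversely, paraformaldehyde alone can make some cells leaky, but generally admits too little antibody to erase the contrast between 70% and 10% internal receptor.

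Cytometry should therefore show an intact-cell C5L2 signal of about 30% of its permeabilized signal, a rise of roughly 3.3-fold on permeabilization. For C5aR, the intact signal should be about 90% of the total, a rise of only 1.1-fold. If the two antibodies give comparable fluorescence per receptor, permeabilized signals will be similar and surface C5L2 will be about a third of surface C5aR. Without Triton, images will show a faint C5L2 outline and a bright C5aR outline. With Triton, C5L2 will show prominent cytoplasmic puncta inside a weak rim, while C5aR will remain mainly at the rim, with few puncta.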